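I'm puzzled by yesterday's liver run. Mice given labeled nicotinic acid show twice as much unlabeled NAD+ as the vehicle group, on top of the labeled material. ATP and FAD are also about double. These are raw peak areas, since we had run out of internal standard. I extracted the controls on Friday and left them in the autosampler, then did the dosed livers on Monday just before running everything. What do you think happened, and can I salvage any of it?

This is almost certainly a batch effect. Nicotinic acid can raise liver NAD+, but it should not double ATP and FAD, and your treatment groups were also your preparation batches.

- My best bet is a difference in recovery or dilution between Friday and Monday, because three compounds of differing stability shifted by the same factor. Check tissue weights, solvent and reconstitution volumes, and homogenization.
- The controls may also have degraded over the weekend, particularly in aqueous solvent or a poorly cooled tray. Storing extracts at minus 80 until the run limits this.
- Sensitivity may have drifted if you injected the groups in blocks. Reinjecting a few vials in alternating order will show that.

The quickest check is in the files you already have. Compare stable metabolites such as leucine, phenylalanine and taurine. If those are also doubled, suspect recovery, dilution or instrument response. If they match, and the controls have more AMP relative to ATP and more nicotinamide relative to NAD+, suspect degradation.

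You can salvage the labeled fraction of NAD+ in each dosed liver, since labeled and unlabeled forms share the same losses. Divide the summed labeled areas by the total, after correcting for natural abundance and checking that the peaks are not saturated. With a D4 tracer, include M+3, because redox cycling removes one deuterium. The controls still serve as your unlabeled background.

You cannot reliably compare pool sizes between groups. Normalizing to FAD gives a rough look, and suggests little change in unlabeled NAD+, but I would not report it. Adding internal standard now will not correct earlier losses either.

If you have frozen liver, re-extract about 20 mg from every animal in one session, with an internal standard whose mass is distinct from your tracer products. Run them that day in random order, with a pooled QC every six to eight injections. If the standard is delayed, a single randomized batch will still give a sound relative comparison.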